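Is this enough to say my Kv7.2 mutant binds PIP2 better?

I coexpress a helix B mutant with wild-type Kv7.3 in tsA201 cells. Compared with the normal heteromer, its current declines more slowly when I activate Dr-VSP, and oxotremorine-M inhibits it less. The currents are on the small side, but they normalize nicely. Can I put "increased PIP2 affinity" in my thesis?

Best answer: Not yet, because those small currents may be your most informative observation. A mutant can resist both treatments while being short of PIP2 at rest. If lipid both arrives and leaves slowly, the two assays could share one error.

Transfect each heteromer with and without PIP5K, which increases PIP2, using identical channel DNA amounts and ratios. Measure unnormalized current density at +40 mV and calculate F, the mean with PIP5K divided by the mean without. Bootstrap the difference in F, and check surface expression.

A larger F, with normal surface expression and current restored to the wild-type level, points to lower apparent affinity, the opposite of your claim. Incomplete rescue is ambiguous, since conduction, coupling or trafficking might be impaired. Your claim would need healthy basal current and a small F.

Report decay and recovery half-times separately, since even their ratio can point the wrong way. This behavior is known from just one residue, and rescue cannot distinguish binding from gating, so confirm the ranking with excised-patch diC8-PIP2 curves.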